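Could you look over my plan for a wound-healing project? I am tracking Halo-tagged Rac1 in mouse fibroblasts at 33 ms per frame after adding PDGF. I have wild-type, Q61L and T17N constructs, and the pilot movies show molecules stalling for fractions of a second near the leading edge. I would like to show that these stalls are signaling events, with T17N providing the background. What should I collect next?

Start by collecting serum-starved wild-type as your background, because T17N could stall most of all. It holds on to exchange factors, and a slow activator can detain Rac1 just as an effector can. With KRAS after EGF, the activator SOS1 can spend about double the time trapped that BRAF does, which probably accounts for dominant-negative KRAS overtaking active mutants. Reports are inconsistent, so test whether this applies to Rac1.

Next, track a candidate exchange factor, such as Tiam1, and an effector, such as PAK1. Image everything below one molecule/µm², before PDGF and at matched times afterward. For each construct, a rough prediction is Σ pᵢfᵢ, with pᵢ the fraction of time free, activator-bound or effector-bound, and fᵢ the trapped fraction of that state.

Finally, measure Rac1-GTP by pull-down and image Rac1 with each partner in two colors, using an inert membrane protein for comparison. Stalls accompanied by GTP loading and PAK1 proximity support your interpretation. Stalls near Tiam1 with little loading suggest unproductive binding, which you can test by depleting Tiam1.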